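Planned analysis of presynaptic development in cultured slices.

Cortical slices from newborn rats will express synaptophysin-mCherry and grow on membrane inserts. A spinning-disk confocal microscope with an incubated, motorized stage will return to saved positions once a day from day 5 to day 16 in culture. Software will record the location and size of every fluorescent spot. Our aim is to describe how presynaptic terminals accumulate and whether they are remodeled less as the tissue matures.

Daily images will supply density, D = count/volume, and its net change, 100 × (D₂ − D₁)/D₁, under fixed detection settings. Spots will not be linked across days. However precisely the stage returns, immature puncta of any size can wander, divide or coalesce within minutes, creating false losses and gains, probably most in the youngest cultures.

Individual spots will be tracked only in additional recordings at each age, with stacks 30 seconds apart for up to 30 minutes. These will quantify movement, splitting and merging, whose extent in our slices remains to be established.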